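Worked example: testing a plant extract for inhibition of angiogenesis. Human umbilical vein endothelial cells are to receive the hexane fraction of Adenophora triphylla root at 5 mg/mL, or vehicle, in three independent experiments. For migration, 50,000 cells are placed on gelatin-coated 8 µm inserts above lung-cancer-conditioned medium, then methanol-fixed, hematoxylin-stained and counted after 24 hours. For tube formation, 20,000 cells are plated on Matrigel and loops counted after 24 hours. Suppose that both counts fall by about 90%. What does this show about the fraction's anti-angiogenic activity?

I first ask what a cell needs in order to be counted. In both assays it must stay alive and attached for 24 hours. Dead cells neither cross a membrane nor build loops, so the two readouts could agree simply because both depend on survival.

Could killing be large enough to explain a 90% fall? The dose is 5 mg/mL, or 0.5% by weight per volume, whereas plant fractions are usually tested on cells at tens of micrograms per millilitre. A hexane fraction concentrates fatty acids, sterols, triterpenoids and other lipophilic material. Assuming a rough molecular mass of 300 to 500, that is 10 to 17 mM in total, and even a constituent making up 1% would exceed 100 µM. Primary endothelial cells are sensitive to such loads, so I think extensive death is likely. The vehicle control cannot reveal it, and nothing here measures viability.

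I also doubt that this much would dissolve. Oily droplets or precipitate could coat cells, block pores or disturb the Matrigel surface, lowering the counts further.

So I would read the result as most likely reflecting cytotoxicity, and it would not demonstrate specific anti-angiogenic activity. I would run a dilution series, roughly 1 to 200 µg/mL plus the original dose, checking solubility and measuring 24-hour survival in matching media by live/dead staining, including on Matrigel. Only reduced migration and loop formation at soluble doses that leave about 90% or more of the cells viable would support an anti-angiogenic effect in vitro.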